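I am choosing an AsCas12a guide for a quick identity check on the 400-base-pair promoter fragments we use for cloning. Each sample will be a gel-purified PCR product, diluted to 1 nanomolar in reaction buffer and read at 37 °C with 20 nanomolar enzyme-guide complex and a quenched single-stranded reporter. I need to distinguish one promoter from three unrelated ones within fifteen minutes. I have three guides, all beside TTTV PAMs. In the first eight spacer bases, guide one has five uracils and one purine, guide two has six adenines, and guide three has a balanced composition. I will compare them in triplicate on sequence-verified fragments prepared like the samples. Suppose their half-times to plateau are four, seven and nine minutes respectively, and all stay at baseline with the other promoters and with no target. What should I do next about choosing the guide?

Your measured rates deserve more weight than the base composition of the spacers. Sequence near the PAM can affect guide folding and target pairing, and a uracil-rich stretch forms a relatively weak hybrid with DNA. That is a reason to test guide one, but any such penalty is already included in its four-minute half-time. Runs of uracil can also terminate transcription when guides are expressed from polymerase III promoters in cells, which has no bearing on a complex supplied to a tube.

Would the ranking carry over to your real samples? It could shift if you had compared short synthetic targets or much higher concentrations, but your test fragments are sequence-verified and prepared like the samples. Gel purification and dilution to 1 nanomolar leave little room for differences in background DNA or input. Some of guide one's lead might reflect a better RNA preparation, so I would draw no general rule about uracils from it. You only need a reagent that works.

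Speed would be no advantage if it came with false positives. However, the no-target wells exclude appreciable reporter cleavage without the fragment, and the three other promoters are exactly the alternatives you need to reject. All stay at baseline. Discrimination against single-base variants remains untested, but your promoters are unrelated, and this check is not meant to find PCR errors.

That leaves the margin at fifteen minutes. If the curves approach their plateaus roughly exponentially, guide one will be a little over 90 percent of the way there, compared with about 77 and 69 percent for the others. All three would probably serve, but the fastest gives you the most room for an underestimated DNA concentration or an aging enzyme stock. I see little chance that more screening would improve your calls. Choose guide one and start using it, with a verified positive and a no-target well in each run so that a failed reaction cannot be mistaken for the wrong promoter.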